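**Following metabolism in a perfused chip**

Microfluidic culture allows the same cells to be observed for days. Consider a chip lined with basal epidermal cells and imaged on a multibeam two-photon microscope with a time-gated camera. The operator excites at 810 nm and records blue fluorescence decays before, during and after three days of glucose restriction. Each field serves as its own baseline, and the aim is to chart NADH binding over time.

A curve drawn straight from these decays would probably overstate NADH binding, and its trend could reflect changing keratin content. Keratin is plentiful before epidermal cells differentiate. It fluoresces blue with a lifetime of around 1.5 ns, so a well-fitting model can assign it to bound NADH on any detector. Its overlap with mitochondria makes masking unreliable, and a baseline cannot cancel a contribution that changes during the experiment.

Excitation wavelength is the strongest safeguard. Interference increases abruptly from approximately 780 nm, and at 810 nm the decay may largely represent keratin. Work at 720–750 nm, with detection around 450–470 nm.

Before starting the time course, acquire an excitation series spanning 725–810 nm for NADH, keratin and a mixed solution. Do the same for the epidermal cells and for a chip seeded with cells lacking keratin. Movement toward 1.5 ns in the epidermal chip alone is the warning sign. Select a wavelength short of that movement and hold it throughout.

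Model each decay as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the response of the gated system. An extra exponential should not be trusted to capture keratin. At each time point, plot the distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which reproduces better than individual parameters while still including keratin. The quotient a₁/a₂ is only an apparent free-to-bound ratio, roughly (1 − k) times the real one, where k is keratin's unknown portion of the slow amplitude.

Finally, harvest parallel chips at each stage for keratin immunoblots. Where possible, include keratin 5 or 14 knockdown and a non-targeting control, since depletion can shorten τm even under short excitation. Knockdown may itself shift metabolism, pH or viscosity and thus yields no correction factor. Evidence beyond solutions and monolayers is limited, so repeat these checks if the culture stratifies.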